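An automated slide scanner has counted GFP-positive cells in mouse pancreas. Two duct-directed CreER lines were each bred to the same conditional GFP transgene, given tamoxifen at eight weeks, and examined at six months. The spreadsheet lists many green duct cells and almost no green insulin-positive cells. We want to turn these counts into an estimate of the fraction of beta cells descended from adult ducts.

Let f be the fraction of beta cells descended from the targeted cells. A descendant is counted only if its reporter recombined, with probability r, is then expressed at six months, with probability e, and is then detected, with probability d. Ignoring background, the labelled fraction is

L = f × r × e × d.

Thus L approximates f only when the other factors approach one. A second driver leaves e, d and the locus's resistance to recombination unchanged, so agreement cannot establish that f is small. For example, CAG-CAT-EGFP can leave postnatal olfactory neurons dark among labelled neighbours with both P0-Cre and Wnt1-Cre, though P0-Cre with ROSA26-lacZ labels a portion.

The procedure follows from the equation.

1. Above all, change the reporter's factors while holding f fixed. Cross the same driver to a reporter with another locus and promoter, keeping one reporter at ROSA26.
2. Set f and r to one with germline Cre. For each reporter, labelled beta cells divided by insulin-positive cells at six months estimates e × d. If this is well below one, negatives are uninformative.
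3. Test recombination separately with a broadly expressed CreER induced at eight weeks, and check your own driver's duct labelling soon after induction.
4. Raise d by detecting both reporters with antibodies, thresholded against matched Cre-negative sections.
5. Because descendants cluster, sample throughout the organ, reporting L by animal, cell type and reporter. Be suspicious wherever labelled progenitors lack their known progeny.
6. If reporters disagree, run genomic PCR on sorted unlabelled beta cells. A recombined allele implicates e or d. An unrecombined allele cannot distinguish low f from low r.
7. The equation assumes that Cre acts only in ducts. Check positives with another driver on the validated reporter, look for Cre in beta cells, and ideally trace without Cre.

Laboratories report mixed results on such blind spots, so measure these factors in your own pancreas samples.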